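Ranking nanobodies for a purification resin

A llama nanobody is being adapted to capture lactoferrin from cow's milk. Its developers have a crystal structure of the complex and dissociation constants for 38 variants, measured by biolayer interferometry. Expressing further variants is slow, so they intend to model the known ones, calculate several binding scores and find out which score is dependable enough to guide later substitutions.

The choice to be made is a pairing of model builder and score. With only one builder, a weak correlation could mean either a poor score or coordinates that suit it badly. A close template does not settle the matter. Nor do minimization, side-chain repair and averaging, because a builder's systematic errors can survive all three.

Generate about 20 models of the parent and each variant in Rosetta, and as many in a second program such as Modeller. Hold the template and later minimization constant. Apply every score to both collections with its customary preparation, take the mean for each variant, and correlate those means with ΔG = RT ln Kd. Build more models if the correlation is still rising as more are averaged. Compare pairings by resampling variants with replacement, and verify the leader on variants excluded from selection.

Changing builders can turn an apparently useless score into a serviceable one. Support for this comes from very little antibody data, so the developers must establish the benefit for their nanobody through this comparison.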